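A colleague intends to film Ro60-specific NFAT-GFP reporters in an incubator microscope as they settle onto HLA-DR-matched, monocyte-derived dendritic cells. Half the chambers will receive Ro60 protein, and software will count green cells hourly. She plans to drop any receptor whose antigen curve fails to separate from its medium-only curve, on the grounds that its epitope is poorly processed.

Overlapping curves could both be high. In endpoint assays, unloaded dendritic cells can strongly trigger a Ro60 reporter through HLA-DR, with the responsible peptide unresolved. She should allow for the same under the microscope.

I recommend adding loaded and unloaded chambers of the donor's monocytes and delivering Ro60 in immune complexes. If the unloaded dendritic cell curve stays low, her comparison stands. If it climbs and anti-HLA-DR suppresses it, she should keep any peptide-confirmed receptor and judge processing by blockable separation from controls on presenters that stay dark without antigen.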